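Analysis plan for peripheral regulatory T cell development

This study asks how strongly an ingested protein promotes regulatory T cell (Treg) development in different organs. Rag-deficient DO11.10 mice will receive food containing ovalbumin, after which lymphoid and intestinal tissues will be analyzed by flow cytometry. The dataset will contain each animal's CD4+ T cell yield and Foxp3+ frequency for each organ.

The conventional analysis scores every Foxp3+ cell as induced, which overstates the response wherever Tregs already exist. In this line, intestinal frequencies can top wild-type values without ovalbumin exposure, although Tregs are virtually absent from thymus and rare in spleen. Because findings are inconsistent among facilities, investigators must first compare their own untreated animals with wild type.

The primary estimate will be the fed mean minus the unfed mean, with a confidence interval, computed separately for each organ and base diet. It will be given as both a percentage-point difference and a cell number. No organ will serve as another's baseline.

Chow and purified casein diet, assigned before weaning, will each have an ovalbumin-free arm, since purified food removes only part of the background.

Helios, Neuropilin-1 and Treg-specific demethylation will be treated as descriptive, because preexisting gut cells can mimic thymic Tregs on each. Thymic production will be assessed in the thymus.

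Claims of new conversion will require verified Treg depletion before feeding, and claims of tolerance will require antigen challenge.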